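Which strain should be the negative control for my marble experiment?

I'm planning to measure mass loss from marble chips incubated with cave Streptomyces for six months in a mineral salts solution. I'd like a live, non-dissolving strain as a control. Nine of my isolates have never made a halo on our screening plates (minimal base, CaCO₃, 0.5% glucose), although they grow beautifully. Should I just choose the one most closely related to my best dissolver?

Your screening plates contain glucose, whereas your marble incubation apparently won't. Glucose aids clearing on dilute nutrient agar but can switch it off on a minimal base, so several of those nine might dissolve your chips. The evidence is limited, so test them directly. Spot each on minimal agar with 2 g/l CaCO₃ and no sugar, and on the same agar plus 5 g/l glucose. Include uninoculated plates and allow four weeks at 28°C. Choose a close relative that grows on both and clears neither, and describe it as showing no detectable dissolution on those media.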